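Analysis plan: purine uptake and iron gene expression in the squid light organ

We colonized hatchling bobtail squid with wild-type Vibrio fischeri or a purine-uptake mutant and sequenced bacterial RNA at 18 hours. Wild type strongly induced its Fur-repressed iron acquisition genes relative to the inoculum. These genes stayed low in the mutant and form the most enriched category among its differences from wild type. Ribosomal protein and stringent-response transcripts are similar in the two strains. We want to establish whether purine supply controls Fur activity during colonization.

We will first determine whether the mutant can induce any gene at 18 hours. A quiescent cell misses whatever wild type switches on, so the strongest host-induced regulon will appear selectively repressed. The normal ribosomal and stringent-response transcripts cannot exclude this, since RNA-seq reports relative abundance and does not measure ongoing synthesis.

1. Both strains will receive an anhydrotetracycline-inducible GFP reporter, which we will verify in culture. Constitutive GFP would be unsuitable because old protein keeps fluorescing.

2. We will induce separate groups of squid soon after colonization and at 18 hours, each with vehicle controls. We will use the shortest pulse that clearly separates wild type from vehicle. The early group establishes that inducer reaches the mutant and that its reporter works in the animal.

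3. We will identify all bacteria with an independent label and set the GFP threshold from vehicle controls. For each biological replicate, the responding fraction is GFP-positive cells divided by total cells. The comparison will be with time-matched wild type, in which only a minority may respond.

4. We will plate parallel homogenates for viable counts, because dead bacteria are also dark.

If the mutant responds early and then stops while remaining viable, we will conclude that it is quiescent. A preserved late response will justify studying Fur regulation or differences in local environment. Failure of wild type to respond will make the assay uninformative.

Two checks will follow. We will delete fur in both backgrounds and measure a target transcript in culture and in squid. A double mutant that is derepressed in culture but low in squid would show that Fur is not responsible. We will also supply purines and, separately, complement the transporter. Restored growth and expression would implicate purine shortage without proving a link to Fur.

Evidence for this kind of quiescence comes from one species in cultured macrophages. Pending our own test, we will report only reduced iron regulon expression.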